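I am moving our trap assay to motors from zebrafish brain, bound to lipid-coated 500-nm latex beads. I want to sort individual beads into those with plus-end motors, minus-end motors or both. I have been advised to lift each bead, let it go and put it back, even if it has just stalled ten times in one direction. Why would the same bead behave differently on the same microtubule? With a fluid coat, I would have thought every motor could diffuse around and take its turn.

The cause is unsettled, but the behavior is established. With rat brain or Dictyostelium ATP releasate, 500-nm beads coated in 95% phosphatidylcholine and 5% phosphatidic acid usually pull one way throughout a placement. Many then pull the opposite way after release and return, despite their fluid coat.

One possibility is that only motors in a small contact patch reach the microtubule, and a freed bead rotates to present others. Another is that the first team to engage shuts out its opponent until lifting resets the contest. Retesting works under either explanation. Zebrafish motors lie outside the established cases, so regard your beads as unresolved after one placement and proceed as follows.

1. Wash the beads, since soluble motors in the chamber might let them gain or lose motors between placements.
2. Record a bead's stall direction on a polarity-labeled microtubule.
3. Lift it clear of both the microtubule and the coverslip.
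4. Switch the trap off briefly and recapture the same bead.
5. After a few seconds, return it to the same microtubule and record again.
6. Score a bead that pulls both ways as carrying both types. One that keeps its direction may still carry both, so give it more placements. Count each placement as one trial, however many stalls it contains, though the independence of placements is untested.

Because your system is new, run this on a few dozen beads and compare their reversals with those of beads left in place for the same total time. If retesting adds none, try a non-locking inhibitor of the observed motor before calling its opponent absent. Avoid kinesin tail peptide, which locks beads to the microtubule.

If your motors behave like rat brain motors, the retested group will reverse more often, with about half switching after one retest. On seeing an excess, make lifting, releasing and retesting part of every bead's classification.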